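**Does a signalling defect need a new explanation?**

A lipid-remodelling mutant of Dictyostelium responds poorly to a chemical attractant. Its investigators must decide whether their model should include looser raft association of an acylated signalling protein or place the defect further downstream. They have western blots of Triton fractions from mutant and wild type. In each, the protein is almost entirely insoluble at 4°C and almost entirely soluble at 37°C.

The choice depends on what those bands can reveal. Let f(T) be the fraction remaining insoluble after a fixed extraction at temperature T. With equal shares loaded, the pellet/soluble ratio is R = f/(1 − f).

Warming takes f from near one to near zero. Weakening the association moves this fall to lower temperatures. Below both strains' transitions, their difference in f is therefore about 1 − 1 = 0. Above both, it is about 0 − 0 = 0. Matching endpoints thus cannot justify placing the defect downstream.

A gap opens where wild type is just starting to dissolve, because a weakened mutant has already let go. Locate that point with a wild-type temperature series around 20°C, which is only a provisional guide. Fix it, extract both strains there in 1% Triton X-100 for 10 minutes under tight temperature control, then fractionate and blot. Compare R by Welch's t-test across at least three independent cultures each.

If mutant R is lower, keep weakened association in the model, although this proxy cannot establish that it causes the signalling defect.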